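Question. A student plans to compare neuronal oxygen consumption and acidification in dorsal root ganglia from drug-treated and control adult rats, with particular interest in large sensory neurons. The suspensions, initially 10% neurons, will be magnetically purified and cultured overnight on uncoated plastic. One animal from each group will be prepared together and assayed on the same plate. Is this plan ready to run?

Model answer. Day-to-day variation in dissociation is the obvious worry, but pairing the animals deals with it. Less secure is the use of cell frequency to judge the purity of a signal. Where a few members of a mixture are far bigger than the rest, they can dominate its activity before anything is removed. The student has probably overrated the glial contribution, and by purifying could lose large neurons and miss the drug's effect on them.

Purification may be unnecessary, because non-neuronal cells in such overnight cultures can add little to either rate, probably on account of their size. Since this rests on little evidence, a pilot should come first. The student should plate unpurified cells from both groups, promptly wash the loosely adhering neurons from sister wells, and assay both sets next day with identical injections. Staining must confirm that plenty of non-neuronal cells remain. If their rates, scaled to their numbers in mixed wells, are too low to explain the anticipated drug effect, the magnetic step should be omitted.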